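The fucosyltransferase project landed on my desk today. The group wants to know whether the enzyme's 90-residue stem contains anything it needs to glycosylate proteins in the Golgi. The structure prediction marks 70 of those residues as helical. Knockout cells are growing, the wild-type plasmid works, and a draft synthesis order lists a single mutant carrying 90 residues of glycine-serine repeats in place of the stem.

Swapping residue for residue is the customary design, but a weak mutant would leave me unable to separate lost sequence from unsuitable length. At 1.5 Å per helical residue and 3.5 Å for the rest, the stem reaches about 175 Å. The drafted linker could reach 315 Å. Adding only a tiny linker wouldn't help enough, since one could be too long and the other too short, and together they would look like proof that the sequence matters.

I need something between them. Matching reach gives (1.5 × 70 ÷ 3.5) + 20 = 50 residues. Flexible chains coil and this estimate hasn't been validated, so I'll amend the order to 5, 50 and 90, with 50 as my favorite.

All three go into the knockout cells alongside wild type. I'll measure cellular fucosylation and lysate activity per unit of enzyme, and look for retention in the endoplasmic reticulum.

My answer will rest on whichever performs best. If any rescues fully, I can call the sequence unnecessary for activity at this expression level, leaving stability and assembly open. Otherwise I'll order more lengths around the strongest.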